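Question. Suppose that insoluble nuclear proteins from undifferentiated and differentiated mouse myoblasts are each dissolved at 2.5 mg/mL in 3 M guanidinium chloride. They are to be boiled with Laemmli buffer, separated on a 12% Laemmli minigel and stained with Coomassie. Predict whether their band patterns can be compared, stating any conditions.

Model answer. A major sample component is insoluble with the separating detergent. Such mixtures invite a prediction of total failure, but seeing a solid does not show that the analyte is all inside it.

Here the wells will collect a guanidinium precipitate of dodecyl sulfate, while enough protein probably migrates out beforehand. Predicting empty lanes overstates the damage and would discard a workable comparison.

Distinct, comparable bands can be expected without cleanup, though recovery is unknown. The conditions are that both samples remain at the same guanidinium concentration, about 3 M, before one volume of 5× buffer is added to four, and that the run begins at 80 V. Once the precipitate has formed and the dye has entered the stacking gel, and no sooner, the power must be turned off, the wells flushed and the running buffer replaced before continuing.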